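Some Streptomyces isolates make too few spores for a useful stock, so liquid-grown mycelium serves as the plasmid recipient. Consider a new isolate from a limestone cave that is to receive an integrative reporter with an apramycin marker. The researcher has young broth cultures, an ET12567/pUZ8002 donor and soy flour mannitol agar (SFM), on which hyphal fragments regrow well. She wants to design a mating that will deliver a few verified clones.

Good regrowth shows only that SFM feeds the organism. An agar can do that and yet produce no exconjugants, in which case adjusting cell ratios on it wastes weeks. Make the medium the first variable, just as with spores.

1. Prepare both SFM and casein starch agar. For the second, combine 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter at pH 7. Supplement each with 60 mM CaCl₂. With mycelium, calcium may double or triple the yield relative to magnesium, although it is usually poorer with spores.
2. Put the plasmid into S17-1 as well. Nonmethylating ET12567 helps when a recipient destroys methylated DNA, but some do not, and S17-1 can then be an order of magnitude more productive or better.
3. Homogenize young mycelium and leave it unheated. Plate dilutions to determine colony-forming units.
4. Mix two amounts of fragments, tenfold apart, with 10⁷–10⁸ washed cells of each donor, and spread every mixture on both agars. Add a plasmid-free donor mating on each agar, which should produce no resistant growth.
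5. Incubate for 14–20 hours at 30 °C, then overlay with nalidixic acid and apramycin. A starting point is 50 µg/mL each, calculated for the whole plate volume and checked beforehand against the isolate.
6. Watch the plates for a minimum of ten days. Added calcium or magnesium can leave exconjugants creamy and shiny, resembling contaminants. Restreak such colonies on selective agar without either supplement before judging them.
7. Amplify both integration junctions and demonstrate loss of the unoccupied attachment site. If the reporter is fluorescent, examine wild-type hyphae too, because they can glow on their own.
8. Calculate frequency as exconjugants divided by recipient colony-forming units, but choose conditions by colony count when clones are the goal.

These preferences rest on limited evidence, and the agar effect is unexplained. Let the side-by-side plates decide for the cave isolate.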